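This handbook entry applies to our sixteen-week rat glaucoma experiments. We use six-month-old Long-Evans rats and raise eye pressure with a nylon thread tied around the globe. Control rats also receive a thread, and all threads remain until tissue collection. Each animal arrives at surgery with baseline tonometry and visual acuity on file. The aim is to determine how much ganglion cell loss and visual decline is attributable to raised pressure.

1. Write the acceptance rules first, so that outcomes cannot influence exclusions. Require at least 80% of sham readings below 20 mmHg. For gradual hypertension, require at least 80% at or above 20 from week five. Check this cutoff against our baselines.
2. Order spares, since perhaps a quarter of properly tied shams may fail. Count by animal, because fellow eyes tend to behave alike.
3. Run 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus. Use a slipknot and three simple throws, as other knots are untested.
4. **Tie shams very loosely, with visible gaps between the exposed thread and the conjunctiva.** Look again after the final throw and replace any flat loop. This step matters most. A flat loop admits forceps, yet can take pressure from about 10 to 20 mmHg or more in three to five weeks, damaging the control retina. Our rats' age offers no protection.
5. Lay the loop flat without constriction only when you want gradual hypertension. For an immediate rise, tighten until forceps no longer pass easily.
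6. Read pressure at two minutes. Expect roughly 45 mmHg with tight loops. A normal value does not validate a sham, because flat loops also read normal.
7. Measure all groups weekly until the endpoint, awake and at a fixed hour, since anesthesia and time of day affect pressure. Inspect each eye's trend, apply the rules and report exclusions.
8. Compare acuity with shams as well as baseline, because even loose loops can cost some vision. Keep gradual and immediate groups separate, because their cytokine and microglial responses can differ.

The evidence behind these estimates is thin, and no safe gap size is established. Before your first cohort, photograph pilot loops, follow them for at least five weeks and copy those that keep normal pressure.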